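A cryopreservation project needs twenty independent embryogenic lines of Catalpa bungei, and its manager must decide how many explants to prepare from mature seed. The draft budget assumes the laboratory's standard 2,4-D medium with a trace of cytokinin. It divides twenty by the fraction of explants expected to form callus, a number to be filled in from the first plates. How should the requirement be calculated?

Each line must survive every stage, so the required explants equal twenty divided by the product of the stage rates. Low-cytokinin 2,4-D medium typically yields brown, dying callus here, making that product zero however much grows. On MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, roughly half form green callus. With cytokinin kept high, about half the compact green pieces turn yellow-green on DKW medium, and perhaps a sixth of those become embryogenic back on MS salts. Thus 20 ÷ (1/2 × 1/2 × 1/6) = 480 explants. These rates are thinly supported, so pilot your seed lot.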